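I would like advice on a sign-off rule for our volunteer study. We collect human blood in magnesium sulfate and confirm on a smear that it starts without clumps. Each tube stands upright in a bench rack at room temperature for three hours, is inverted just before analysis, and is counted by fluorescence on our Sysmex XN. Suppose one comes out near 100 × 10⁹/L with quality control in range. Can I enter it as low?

Yes. Magnesium sulfate tubes give falsely low counts when they are kept moving, with clumping taking off about 30% over three hours of rotation. Yours will spend that time standing still, and under those conditions the count falls by only about 1%. You are also using fluorescence, so the lower readings that impedance gives with this anticoagulant do not apply. A loss that small cannot bring a normal count down to 100 × 10⁹/L. Enter the value as measured, mark it low, and follow your usual procedure for an abnormal result.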